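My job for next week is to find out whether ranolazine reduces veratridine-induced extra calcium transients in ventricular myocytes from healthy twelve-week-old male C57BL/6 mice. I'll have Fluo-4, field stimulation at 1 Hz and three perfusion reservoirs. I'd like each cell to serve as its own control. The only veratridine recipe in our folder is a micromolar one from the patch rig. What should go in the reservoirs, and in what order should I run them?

If each cell is its own control, it has to last through every solution. That makes the patch recipe a poor default. Intact cells like mine start firing unpaced transients within minutes in just 20 nmol/L veratridine, while higher doses appear to cause calcium overload that can't be reversed. Ranolazine could look useless simply because I'd ruined the cell.

So the reservoirs get control solution, 20 nmol/L veratridine, and the same veratridine plus ranolazine. I'll accept only cells with steady transients and nothing between beats, then run the three in that order. Each treatment gets more than two minutes, with acquisition at 20 Hz, and I'll count peaks that miss the stimulus marks during the last 50 seconds. Switching back to the second reservoir will show whether events return without ranolazine.

I can't assume 20 nmol/L is the optimum for our preparation. Before using anything stronger, I'd run it against 20 nmol/L and vehicle in a few separate cells from the same hearts, for the full recording time, looking for sustained events above vehicle without hypercontracture. On Monday I'm making up 20 nmol/L.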